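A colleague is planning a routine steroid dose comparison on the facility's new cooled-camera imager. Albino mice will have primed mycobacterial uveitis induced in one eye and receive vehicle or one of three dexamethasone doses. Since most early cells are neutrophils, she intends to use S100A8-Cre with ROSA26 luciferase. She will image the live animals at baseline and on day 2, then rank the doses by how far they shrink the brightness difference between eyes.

The driver should change before she breeds this cohort. Her ranking requires dependable contrast in the vehicle group, and S100A8-Cre does not supply it in live mice with this disease, however rich in neutrophils the eye is. An occasional animal will look convincing, but a flat result in a treated group would say little about the steroid. She should not count on a new camera to help. Glowing skin might hide the eye, or activated neutrophils might impair luciferase, and neither explanation has been established.

LysM-Cre does give contrast, which is modest and greatest around her chosen day. She should leave each fellow eye uninjected and add primed shams given 1 µl of intravitreal PBS, since eyes can differ without uveitis. One serviceable score is (injected-eye flux − fellow-eye flux) / head fur flux, compared across doses and against baseline and sham values.

A lower score will mean less relative myeloid signal. Any claim about the neutrophil share needs Ly6G flow cytometry. I recommend running the dose comparison with LysM-Cre and the added shams.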